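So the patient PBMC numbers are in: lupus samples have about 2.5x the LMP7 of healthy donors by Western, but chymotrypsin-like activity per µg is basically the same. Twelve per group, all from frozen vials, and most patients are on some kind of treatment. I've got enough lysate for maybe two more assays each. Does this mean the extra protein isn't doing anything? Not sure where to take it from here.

No, it could be fully active. The usual substrate, LLVY-AMC, is cleaved by both LMP7 and β5, so replacing one with the other can leave the total unchanged. The effect of that swap is uncertain and may differ between preparations, so check LMP7 activity directly in your samples. Healthy PBMCs are already rich in LMP7, though, so swapping may not explain the whole increase. Some could be unassembled precursor, so check whether your existing blots show the mature band near 23 kDa or the precursor near 30 kDa.

I'd spend the first assay on Ac-ANW-AMC, which favours LMP7. Try 5 µg lysate and 50 µM substrate in duplicate without SDS, plus a well pretreated with 200 nM ONX 0914 for background. Optimise on spare healthy cells, then run both groups together.

Use the second for a gel with a pan-proteasome fluorescent activity probe, then blot that same gel for LMP7, β5 and a core alpha subunit. More active LMP7 with less β5 indicates replacement, whereas more protein without more labelling suggests an immature or inactive pool. If you can't get a probe, the blot alone is still worthwhile. Split the lysate at the next thaw to avoid repeated freezing.

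Meanwhile, plot your results against treatment, storage time, thaw viability and any blood counts. Lupus and steroids both change the cell mix, which can shift LMP7 per µg. Twelve per group won't separate treatment from disease, so treat those comparisons as exploratory.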